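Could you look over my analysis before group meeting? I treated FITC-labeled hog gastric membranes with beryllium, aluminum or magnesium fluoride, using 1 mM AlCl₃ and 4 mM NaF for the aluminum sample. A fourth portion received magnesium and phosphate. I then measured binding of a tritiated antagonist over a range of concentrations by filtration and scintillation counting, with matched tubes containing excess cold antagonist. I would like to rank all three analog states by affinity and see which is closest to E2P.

Go ahead with all three. Aluminum fluoride causes trouble on this preparation when the measurement is FITC fluorescence, because it can dim the dye regardless of conformation. You are counting tritium, so the dye's brightness never enters your result.

1. At each antagonist concentration, subtract the counts in the matched cold-competitor tube from the total counts.
2. Convert the difference to picomoles per milligram using counting efficiency, specific activity and the amount of protein.
3. Fit each condition to B = Bmax × L/(Kd + L), where B is specific binding and L is free antagonist. If an appreciable fraction of the antagonist is bound, subtract it from the amount added to obtain L.
4. Rank the states by Kd, with the lowest value indicating the tightest binding. Give confidence intervals, and flag any curve that does not approach saturation.
5. Compare each Kd and Bmax with the magnesium and phosphate sample.

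Report the closest match as the most E2P-like in antagonist binding, giving the aluminum curve the same standing as the others.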